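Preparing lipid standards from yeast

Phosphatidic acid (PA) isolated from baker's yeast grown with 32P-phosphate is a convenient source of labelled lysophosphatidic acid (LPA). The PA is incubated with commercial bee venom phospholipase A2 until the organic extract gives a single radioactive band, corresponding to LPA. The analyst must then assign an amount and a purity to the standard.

Determine the amount by phosphate assay of the recovered LPA, because PA consumption can overstate it. The enzyme may carry phosphatase activity, which sends label into the water and leaves nonradioactive monoacylglycerol in the extract. One band therefore proves neither full yield nor purity. This activity is inferred from qualitative observations, so examine each lot. Develop a second plate in hexane/diethyl ether/acetic acid (60:40:1) with monoacylglycerol and fatty acid markers, and visualise it with primuline. Purify the standard by preparative TLC, confirm it by staining and assay it again.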